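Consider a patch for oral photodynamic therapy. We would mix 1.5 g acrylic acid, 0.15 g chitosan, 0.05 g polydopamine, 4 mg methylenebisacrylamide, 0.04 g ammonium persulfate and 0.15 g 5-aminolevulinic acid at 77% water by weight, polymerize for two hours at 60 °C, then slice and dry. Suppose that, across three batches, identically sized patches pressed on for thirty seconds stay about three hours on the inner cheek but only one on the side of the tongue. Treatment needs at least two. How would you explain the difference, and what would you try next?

A poly(acrylic acid) chain pressed against mucosa first takes up surface water, then entangles and hydrogen-bonds with mucin, helped by polydopamine's catechols. On the cheek it remains fairly sheltered, and its grip fades as the gel swells and mucus turns over. On the side of the tongue, every swallow or word stretches the surface beneath it, rubs the patch against teeth and drives saliva under its rim. Once an edge lifts, swelling and peeling accelerate each other.

ALA present during polymerization could alter the network or occupy some adhesive groups. However, there is only about one ALA molecule per twenty acrylic acid units, and the same material holds for three hours on the cheek across three batches. Any weakening is shared by both sites, so it is a poor explanation for the threefold gap.

The likeliest explanation is greater movement, abrasion and wetting at the tongue. The patch already meets the cheek requirement. For the tongue, the next trial should use a thinner, more flexible patch with rounded, tapered edges and a smooth, water-resistant backing, applied to blotted mucosa. Retention should be checked against the two-hour target, with the backing either transparent to the treatment light or removed before illumination.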